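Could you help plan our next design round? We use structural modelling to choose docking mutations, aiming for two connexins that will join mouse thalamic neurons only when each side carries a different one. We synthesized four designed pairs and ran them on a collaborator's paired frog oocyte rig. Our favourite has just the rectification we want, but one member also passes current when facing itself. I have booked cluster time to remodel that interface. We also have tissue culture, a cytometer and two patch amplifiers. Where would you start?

I would postpone the remodelling until you know whether that protein couples with itself in mammalian cells. Self-coupling in oocytes can be undetectable in a mammalian host, and further mutations could cost you the rectification you like. This is documented for only one variant, with no established cause, so test yours directly.

Begin with the cytometer. Make green and far-red fusions of both proteins, transfect them into separate HEK293FT populations, and co-plate each against itself, its partner, Cx36 and Cx43. Include known incompatible pairs and run about six replicates throughout. Docked junctions get internalized, carrying one cell's label into the other. After removing doublets, your score is 100 × dual-labelled cells / transfected cells. Incompatible pairs usually fall around 1–3% and compatible ones around 12–25%, but use your own controls. Image the cells too, because a protein that never reaches the membrane will look negative.

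Next, use your amplifiers on Cx43/Cx45 double-knockout cells, where native junctions will not mask the answer. Start with about ten pairs per condition, holding at −45 mV and stepping one cell from −160 to +70 mV. Test junctional current at the largest voltage difference against untransfected knockout pairs by rank-sum tests, correcting for multiple comparisons.

Then make the decision. If unwanted coupling appears here, use your cluster time. If the mixed pair conducts and both self-pairings sit at background, keep the design despite the oocytes, provided your uncertainty rules out enough leakage to disturb the circuit.

Finally, compare physiology and behaviour among untreated mice, mice with the intended pair, and mice with each protein alone on both sides. Only the intended pair should change anything. If faint self-coupling would matter, patch neighbouring neurons expressing the same protein. Bear in mind that coassembly with native Cx36 remains possible even after clean docking results.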